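When is a new object just a familiar one in the wrong place? In developing mouse brain, labelled presynaptic spots shift within minutes. Match them by position across days, and each traveller becomes a disappearance plus a birth. Any method that reads failed matches as change will convert mistaken identities into events.

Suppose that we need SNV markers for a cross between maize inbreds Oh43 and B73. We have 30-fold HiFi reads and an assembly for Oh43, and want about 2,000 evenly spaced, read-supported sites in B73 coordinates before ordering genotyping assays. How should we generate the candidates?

Marker discovery also trusts that the things compared are counterparts, so wrong pairings create extra differences. An Oh43 read from sequence absent in B73 is the shifted spot, except that it has no correct match to find. It can map confidently to another repeat in a trusted region, and we would buy assays for nonexistent SNVs. Such reads can damage accuracy more than polyploidy does.

1. Align with minimap2. Winnowmap2 performs equally in humans, but expect lower F1 here, and verify this because evidence is limited.
2. Align the assembly to B73 with asm5, taking one-to-one regions for the truth set.
3. Call with GATK, dropping SNVs with quality by depth below 2.
4. Simulate 10-fold and 30-fold Oh43 reads. Check whether keeping only those mostly from one-to-one regions restores precision.
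5. If so, avoid the affected clusters and order only markers that the assembly also supports.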